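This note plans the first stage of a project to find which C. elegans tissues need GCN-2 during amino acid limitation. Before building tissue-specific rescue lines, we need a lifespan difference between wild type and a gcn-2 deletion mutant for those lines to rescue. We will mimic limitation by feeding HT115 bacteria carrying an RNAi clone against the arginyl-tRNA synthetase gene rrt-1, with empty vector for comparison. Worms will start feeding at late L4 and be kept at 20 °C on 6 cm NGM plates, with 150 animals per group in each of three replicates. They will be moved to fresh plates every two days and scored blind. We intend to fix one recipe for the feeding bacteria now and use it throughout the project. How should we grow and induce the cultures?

The usual recipe is to grow HT115 with ampicillin and induce on IPTG plates. But we need a knockdown that separates the genotypes, and that need not be the strongest one.

GCN-2 responds when tRNA charging falls. With too little knockdown, it has nothing to do. With too much, arginyl-tRNA could become so scarce that both strains fail regardless. Starting at late L4 avoids larval arrest, but adults still need translation. Blind scoring and regular transfers protect against bias and ageing lawns, but neither sets the dose.

Could our numbers rescue a poor dose? Assuming a lifespan standard deviation of four days and 100 deaths per group after censoring, the genotype difference in RNAi response has a standard error of 4 × √(4/300), or about half a day, across four groups and three replicates, before batch variation. A three-day effect would be clear, while one a third that size would be marginal, and partial rescue harder still. Nothing stated tells us which we would get, so a month or so of piloting is cheap compared with committing the whole project.

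We should therefore fix the growth conditions now and choose the strength by titration. We grow fresh colonies overnight at 37 °C in LB with 100 µg/mL ampicillin, subculture to mid-log phase, and concentrate to matched densities. We then seed NGM containing carbenicillin and 1 mM IPTG and induce overnight at room temperature. We test both genotypes on undiluted rrt-1 bacteria, on one-half, one-quarter and one-tenth mixtures with empty vector, and on vector alone. We adopt the mixture giving the clearest genotype difference relative to the vector controls.

We expect the mutant to fare worse under knockdown, with moderate confidence, though whether dilution will widen the gap is open. Because the best of several doses can look good by chance, we should confirm it with independent cultures before locking the recipe.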